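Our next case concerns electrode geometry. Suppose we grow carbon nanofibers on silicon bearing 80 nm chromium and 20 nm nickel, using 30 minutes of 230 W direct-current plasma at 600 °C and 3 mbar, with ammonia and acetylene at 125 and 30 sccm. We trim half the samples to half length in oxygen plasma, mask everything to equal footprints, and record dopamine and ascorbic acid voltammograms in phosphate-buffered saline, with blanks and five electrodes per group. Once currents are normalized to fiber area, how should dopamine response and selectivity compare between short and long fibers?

A length comparison requires both sets to have the same carbon surface. Different growth times could alter defects or nitrogen content, but every sample here grows for 30 minutes, so that concern does not apply.

The trimming step matters much more. Oxygen plasma strong enough to remove half a fiber will also etch the surviving walls and tips, adding defects and carbonyl, hydroxyl and carboxyl groups. Both analytes respond to the outermost atomic layers. At physiological pH, the more negative oxidized surface favors adsorption of cationic dopamine and tends to repel ascorbate, while improved wetting can open more of the forest to solution. These effects could readily match or exceed a twofold area change, and area normalization cannot remove them.

Normalization also introduces its own bias. At ordinary scan rates, the diffusion layer is tens of micrometres thick, much deeper than the likely forest, so diffusive current follows the footprint. Dividing by half the fiber area can nearly double that component without any improvement in activity. Only the adsorbed component should scale with fiber area.

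The short fibers will therefore probably show greater dopamine response per area and better selectivity over ascorbate, but the selectivity gain will mainly reflect oxidation and cannot be assigned to length. To isolate geometry, long fibers should receive a brief oxygen treatment that barely shortens them, with matching surface oxygen checked by XPS and dimensions by electron microscopy. Diffusive current should then be reported per footprint, and adsorbed charge per fiber area.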